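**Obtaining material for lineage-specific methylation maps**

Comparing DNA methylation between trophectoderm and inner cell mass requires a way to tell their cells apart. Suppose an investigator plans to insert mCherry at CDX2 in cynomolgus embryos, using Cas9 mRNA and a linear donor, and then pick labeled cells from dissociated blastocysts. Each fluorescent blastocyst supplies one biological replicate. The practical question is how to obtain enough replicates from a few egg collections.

Replicate number depends heavily on when the reagents are delivered. Although mouse knock-ins improve with two-cell injection, cynomolgus embryos injected at two cells are positive much less often than those injected as zygotes. Four-cell injection ranks last, despite being closer to monkey genome activation. Transient depletion of POLQ RNA by CasRx raises the positive rate by about 25 percentage points. The investigator should therefore add CasRx mRNA (100 ng/µl) and four POLQ guides (50 ng/µl each) to the editing mixture and inject two-pronuclear zygotes six hours after sperm injection.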